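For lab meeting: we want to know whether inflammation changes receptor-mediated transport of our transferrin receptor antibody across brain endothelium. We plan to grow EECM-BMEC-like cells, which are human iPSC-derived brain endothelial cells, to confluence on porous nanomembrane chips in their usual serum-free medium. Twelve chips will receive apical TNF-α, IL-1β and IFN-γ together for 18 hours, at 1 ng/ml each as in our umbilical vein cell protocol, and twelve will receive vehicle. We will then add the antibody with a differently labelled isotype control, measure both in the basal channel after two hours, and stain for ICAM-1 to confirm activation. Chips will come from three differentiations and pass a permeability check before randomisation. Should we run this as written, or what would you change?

The quantity of interest is the transferrin receptor antibody's passage in excess of the isotype's, so the design depends on that difference remaining measurable. Variation between differentiations and initially leaky chips are handled by replication, screening and randomisation. Ordinary nonspecific passage is handled by having both antibodies in the same chip. Trapping in the support should be minor with such a thin membrane.

The permeability check, however, precedes the cytokines, and their dose comes from a different cell type. Although 1 ng/ml sounds mild, TNF-α and IFN-γ are known to act synergistically on junctions and cell death, and IL-1β adds further stimulation. Umbilical vein cells are usually treated in serum or richly supplemented medium, which supports survival. These iPSC-derived cells will face all three cytokines for 18 hours without serum. There is thus a real risk that the borrowed dose produces gaps or detachment along with activation.

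ICAM-1 staining would not exclude this, because the surviving cells could stain brightly. The isotype would reveal the leak, but might not rescue the measurement. Receptor-mediated transport moves only a tiny fraction of the applied antibody in two hours, while bare nanomembrane offers very little resistance to diffusion. A small denuded area could therefore dominate both signals, leaving transport as the difference between two large, noisy numbers. Their ratio would fall towards one, resembling a loss of receptor-mediated transport even if it were unchanged. More chips would not remove that bias.

Damage at this dose is uncertain, but it is credible enough that the 24-chip run should wait for a short titration. Spare chips in the same medium should receive vehicle or 10, 50, 200 or 1,000 pg/ml of each cytokine for 18 hours, followed by measurement of isotype passage and staining for ICAM-1, junctions and nuclei. The main experiment should then proceed otherwise as written, at the highest dose that induces ICAM-1 while leaving a continuous monolayer and isotype passage close to vehicle.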